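A vascular biologist would naturally assume that anything labelled by the genetic driver Cdh5-CreERT2 is vessel lining or its progeny. In mouse placenta, trophoblast bordering maternal blood is labelled too, probably because it expresses Cdh5. Fetal vessels are consequently overestimated.

Likewise, HLA-G beads, used to purify invasive placental cells, also capture large fragments of the placenta's surface, which stain weakly and may also get trapped. Their hormone RNA is credited to the purified cells. In both cases, being selected is mistaken for proof of identity.

**Exercise**

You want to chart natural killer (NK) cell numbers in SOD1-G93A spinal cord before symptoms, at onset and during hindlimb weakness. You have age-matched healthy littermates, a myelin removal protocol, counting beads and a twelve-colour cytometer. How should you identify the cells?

**Solution**

The customary choice, CD45+CD3−NK1.1+, would make NK1.1 our driver or bead, with myeloid cells as the possible bystanders. Once symptoms appear, microglia and CD45-high F4/80+ cells can themselves be NK1.1-positive, and microglia upregulate its gene. A rising curve could therefore occur without additional NK cells. Unlike the fragments, these cells need separating by markers instead of size.

Stain for viability, CD45, CD3, NK1.1, CX3CR1, CD11b, F4/80, NKp46 and CD49b. Set apart CD45-intermediate CX3CR1+ microglia and CD45-high cells bearing CX3CR1 or F4/80. Among the rest, count CD3−NK1.1+NKp46+CD49b+ cells, including CD11b+ ones. Laboratories don't all agree about this model, so check myeloid NK1.1 at every stage against each compartment's own background.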